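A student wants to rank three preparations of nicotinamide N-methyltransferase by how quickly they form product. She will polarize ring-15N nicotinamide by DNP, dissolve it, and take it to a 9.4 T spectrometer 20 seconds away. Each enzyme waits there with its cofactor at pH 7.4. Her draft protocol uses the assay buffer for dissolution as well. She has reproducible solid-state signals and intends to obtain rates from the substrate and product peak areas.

**Question 1. Would a missing product peak show that a preparation is inactive?**

It would not, because the substrate would probably arrive with no useful polarization. In neutral solution at low field, its ring nitrogen has an estimated T1 of roughly 2.5 s. The fraction left is exp(−20/2.5), or about 0.03%. Although the methylated product tolerates neutral conditions, it can only inherit polarization that the substrate still has. All three enzymes could therefore look dead.

**Question 2. How should she deliver the substrate?**

She should transport it at pH 12–13 in ordinary water. The solvent is 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH, adjusted to pH 13, and a practice dissolution should confirm the final pH. The frozen stock stays free of base to prevent hydrolysis.

The ring pKa of 3.35 is a poor guide, since survival goes on improving well past pH 9. Protective additives and a carrier magnet are unnecessary. Heavy water does not help at neutral pH and is worse than ordinary water in base.

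Because the enzyme needs pH 7.4, she must titrate the required acid beforehand, add it only at the magnet, mix completely, and inject and acquire immediately. Even a few seconds of shaking in the stray field can waste most of the polarization.

**Question 3. What must she establish before comparing rates?**

She needs an enzyme-free run showing one strong substrate peak near 300 ppm. Two resonances suggest incomplete mixing. This run also supplies the substrate lifetime for her kinetic fit through 1/T1 = 1/T1obs + ln(cos α)/TR, with flip angle α and pulse interval TR. After neutralization she should expect only about 10–20 s, which may be too brief for a slow enzyme. Alkaline transfer has limited support and mixed results across labs, so she should also verify that it beats a neutral transfer on her equipment.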